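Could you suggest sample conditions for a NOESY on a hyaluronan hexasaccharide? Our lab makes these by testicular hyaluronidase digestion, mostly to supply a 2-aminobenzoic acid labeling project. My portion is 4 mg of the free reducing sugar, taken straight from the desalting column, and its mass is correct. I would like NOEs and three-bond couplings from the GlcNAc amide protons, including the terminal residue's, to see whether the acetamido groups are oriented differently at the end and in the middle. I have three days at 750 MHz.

Most people would start near pH 6 in mostly H2O, and that is the right choice for your sample.

A much higher pH becomes useful after reductive amination with 2-aminobenzoic acid, when the new aniline NH must be seen together with the amide of the opened ring. That calls for screening to about pH 10, with 9.4 as the first candidate. Your portion is the free reducing sugar, so it has no aniline proton to preserve. Base would only speed amide exchange and could epimerize or degrade the very residue you want to examine.

1. Dissolve the sugar in 95% H2O and 5% D2O with a little DSS. Adjust it to pH 6.0 with dilute acid or base, mixing well to avoid an alkaline overshoot.
2. Record a 1D spectrum using excitation sculpting or WATERGATE, since presaturation can weaken exchanging protons. Inspect the amides near 8 ppm, and try a lower temperature if they are broad or overlapped.
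3. Assign the residues with COSY, TOCSY, carbon HSQC and HMBC. Treat the alpha and beta forms of the reducing end separately, because both will be present.
4. Collect NOESY spectra at several mixing times, and calibrate distances from the initial buildup against a fixed proton pair. If the NOEs are weak at this molecular size, cool the sample or use ROESY.
5. Measure the coupling between NH and H2 for each resolved amide, and interpret it with a Karplus relation suited to acetamido sugars. Mark overlapping interior signals as ambiguous.
6. Compare the terminal and interior residues using both NOEs and couplings, remembering that each is an average over motion.
7. Repeat the 1D spectrum and pH reading at the end to confirm that the sample has not changed.

You can spend nearly all three days collecting data at pH 6.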